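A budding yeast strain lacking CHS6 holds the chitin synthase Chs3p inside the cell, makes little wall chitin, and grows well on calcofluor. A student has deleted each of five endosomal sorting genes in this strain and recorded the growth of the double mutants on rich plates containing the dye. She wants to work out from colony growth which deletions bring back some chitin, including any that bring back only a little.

Inhibition has two sources: dye binding to chitin, and other defects that make a cell less tolerant of the dye. Growth visibly falls only when their combined effect crosses a threshold.

On YPD at 50 µg/mL, a small chitin gain can stay below that threshold. Raising the dose to 100 µg/mL strengthens both sources, so a sorting mutant can fail without gaining chitin. The better variable to change is therefore chitin production, which is reportedly higher on synthetic medium.

It follows that she should use synthetic complete agar with about 50 µg/mL calcofluor. The dye precipitates there unless buffered, so she should first add 100 mL of sterile 0.7 M potassium phosphate, pH 7.0, to 900 mL of sterilized, cooled medium. She then compares tenfold dilutions with chs6Δ, with and without dye, at 30°C.

The supporting evidence is thin and thresholds depend on strain background. She should pilot the lowest dose that inhibits weakly restored chs6Δ apl6Δ relative to chs6Δ while sparing unrestored chs6Δ apl1Δ. Because growth cannot separate the two sources, only a direct chitin measurement establishes restoration.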